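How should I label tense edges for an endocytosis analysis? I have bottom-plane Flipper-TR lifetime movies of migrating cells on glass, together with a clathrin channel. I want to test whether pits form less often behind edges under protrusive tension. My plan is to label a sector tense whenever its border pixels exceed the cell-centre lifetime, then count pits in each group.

You would label even retracting edges tense. Glass-bound membrane reads about 0.25 ns below free membrane, and border pixels include both, producing a 1–2 µm rim regardless of actin.

Label sectors by their inward slope instead. Plot lifetime to at least 10 µm and subtract the profile of shape-matched, actin-arrested cells (8 µM jasplakinolide, 5 µM latrunculin B, 20 µM Y-27632). Lacking those, fit without the outer 2 µm. A long, roughly linear fall indicates protrusive tension, whereas a rim followed by a low plateau does not. Then count your pits.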